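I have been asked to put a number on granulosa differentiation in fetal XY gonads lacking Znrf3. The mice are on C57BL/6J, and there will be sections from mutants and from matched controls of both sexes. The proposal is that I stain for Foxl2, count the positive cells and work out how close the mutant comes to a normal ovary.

Before I count anything, I need to think about what else makes Foxl2 here. Between E12.5 and E14.5 this mutant has many extra supporting-like cells, and they express more Foxl2 than their counterparts in a normal testis. Calling them all granulosa could make the gonad look closer to an ovary than it is.

They express Pax8, so my first instinct is to drop the bright Pax8 cells. But that would leave the very ones I am worried about, since the richest in Foxl2 are the poorest in Pax8.

So I'll take a few mutant and control gonads through Foxl2/Pax8/Sox9 RNAscope and make sure I can see faint Pax8 above the negative control. Then I'll tally how many of my intended granulosa cells have it. Those cells are ambiguous, as other cell types express Pax8 too, and I'll describe my counts as marker-defined.

If the comparison with the ovary reads the same without them, my ordinary count stays. If it shifts, I'll try co-staining the whole set and give separate Foxl2 figures with and without Pax8.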